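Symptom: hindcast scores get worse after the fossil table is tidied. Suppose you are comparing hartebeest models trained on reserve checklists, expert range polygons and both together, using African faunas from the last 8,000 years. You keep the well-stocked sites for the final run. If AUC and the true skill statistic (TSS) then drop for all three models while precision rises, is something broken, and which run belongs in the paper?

Diagnosis: This is the expected behaviour. Removing species-poor Holocene African sites lowers specificity, TSS and AUC for hartebeest hindcasts. Sensitivity, precision, F2 and Sørensen tend to move upward, and the relative differences among training datasets remain. Keeping only rich sites therefore fails as a way to improve discrimination, but works as a check on the comparison.

Cause: Rich sites probably sit disproportionately in predicted-suitable areas, with or without hartebeest. Tidying would then strip out correct absences, which hurts specificity, along with missed presences, which helps sensitivity.

Remedy:

1. Restore the sites that you removed for having few species.

2. Fit the three models, and set each suitability threshold where sensitivity plus specificity is greatest on modern data.

3. Project to the past time slices and save the predictions. Do not refit or adjust thresholds afterwards, because only the test sites should vary.

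4. Enter each fossil record in every slice overlapped by its date range.

5. Using all sites, count true and false positives (TP, FP) and true and false negatives (TN, FN). Compute sensitivity = TP/(TP + FN), specificity = TN/(TN + FP), TSS = sensitivity + specificity − 1, and precision = TP/(TP + FP). Obtain AUC from the unthresholded suitability values.

6. Peel away the poorest sites one richness level at a time, rescoring after each removal. A final minimum of five to ten species is a reasonable starting choice, bearing in mind that every step shrinks the test set.

7. Note the number of sites and the prevalence of hartebeest at each level. Higher prevalence can raise precision, F2 and Sørensen with no gain in model quality.

8. Compare the checklist, polygon and combined models within each level.

Put both runs in the paper as part of this series, with the unfiltered scores first, and draw your conclusion about training data from the differences that hold across it.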